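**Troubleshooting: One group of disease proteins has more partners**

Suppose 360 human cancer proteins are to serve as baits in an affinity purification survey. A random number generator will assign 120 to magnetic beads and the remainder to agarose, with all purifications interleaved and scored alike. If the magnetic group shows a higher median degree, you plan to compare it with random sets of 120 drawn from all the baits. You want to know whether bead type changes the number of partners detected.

**Diagnosis:** The planned random comparison is the correct test.

Random sets mislead when a gene group is selected for a property, such as disease involvement, that brings a particular mix of functions with it. In human protein networks, some of that group's apparent distinctiveness then comes from those functions. Here a random number generator decides membership. Neither a protein's biological role nor the attention it has received influences which beads it gets. Any imbalance between the groups is due to chance, and chance imbalance is exactly what the random sets represent.

**Procedure:**

1. List all 360 baits with their assigned bead type. These baits form the pool for resampling because they are the proteins entered into the allocation.
2. Calculate each bait's degree as the number of distinct partners passing the survey's scoring threshold in its own purification. Leave the bait itself out of the count.
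3. Subtract the median degree of the agarose group from that of the magnetic group. This is the observed difference.
4. Draw 120 baits at random without replacement, label them magnetic, and label the other 240 agarose. Keep each bait's measured degree unchanged and recalculate the difference in medians.
5. Repeat the relabeling 10,000 times. The resulting distribution shows the differences that allocation alone produces when bead type has no effect.
6. Count the relabelings whose absolute difference is at least as large as the observed absolute difference. Calling that count r, calculate the two-sided p-value as (r + 1)/10,001.

**Action:** Report both group medians, their difference and the permutation p-value. Read a higher magnetic median with a p-value below your chosen significance level as evidence that magnetic beads yield more detected partners under this protocol.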